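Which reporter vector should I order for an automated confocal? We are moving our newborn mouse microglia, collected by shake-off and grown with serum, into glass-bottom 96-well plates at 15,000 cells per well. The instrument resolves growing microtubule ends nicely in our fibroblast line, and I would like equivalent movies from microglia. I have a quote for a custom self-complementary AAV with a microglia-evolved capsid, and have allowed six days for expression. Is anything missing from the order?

You can probably buy something simpler. Ask for single-stranded AAV-DJ, sometimes sold as AAV2/DJ, with CBh driving an eGFP-tagged plus-tip-binding peptide. How well microglia resist AAV depends on the capsid and their surroundings, and cultures like yours take up DJ readily. Changing the microscope or well size does not alter that, so custom packaging and six days would mostly add cost and culture age.

Coat the wells with collagen IV and use DMEM containing 10% FBS and 10 ng/mL CSF-1. At an MOI of 5 × 10^4, each well needs 7.5 × 10^8 genomes. For a titer of 10^12 per mL, dilute tenfold and dispense 7.5 µL. Acquire after 48 hours, finishing by the fourth day after seeding. Cells should be evenly dim, which keeps comets distinct.

Not every lab gets this to work, so devote a few wells to one-third, full and triple doses. Count green cells and choose the smallest dose your instrument can track for five minutes. Inflammatory markers are not expected to rise, but check against uninfected wells by qPCR.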